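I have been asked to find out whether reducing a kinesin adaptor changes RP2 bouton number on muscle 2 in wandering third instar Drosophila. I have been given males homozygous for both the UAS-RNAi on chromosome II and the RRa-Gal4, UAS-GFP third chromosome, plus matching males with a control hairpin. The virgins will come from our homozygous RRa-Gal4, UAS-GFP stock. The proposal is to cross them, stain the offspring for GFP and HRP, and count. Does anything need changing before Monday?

My worry with RRa would be an ordinary outcross. By third instar, one copy of the driver-GFP chromosome tends to show only aCC, and RP2 needs two. Here, though, both parents are homozygous for that chromosome, so every larva gets two copies, controls included. The crosses can go ahead as written. Labs differ on this driver's pattern, so I will check for GFP on muscle 2 in the first fillets. Then I will count the boutons traceable to RP2 and compare the two hairpins as usual.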